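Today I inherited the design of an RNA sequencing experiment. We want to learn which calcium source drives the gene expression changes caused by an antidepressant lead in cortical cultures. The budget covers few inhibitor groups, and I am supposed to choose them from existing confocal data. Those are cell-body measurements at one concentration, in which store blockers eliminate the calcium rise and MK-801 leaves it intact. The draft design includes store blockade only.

Dropping MK-801 assumes that the soma speaks for the entire neuron. Yet somata are rich in stores, while NMDA receptors cluster on dendrites. Our lead could cause considerable entry that these outlines miss, and I would then have no group to reveal its effect on transcription. I need to settle that before buying libraries.

First, I will treat sister cultures with vehicle and a range of lead concentrations, including higher ones where somatic MK-801 sensitivity might emerge. Each gets no inhibitor, 0.5 µM MK-801, store blockade, or both. I will validate MK-801 against glutamate. Because ryanodine alone sometimes fails, I will try it at 200 µM together with 2.5 µM bastadin 12.

Next comes the essential imaging change. With processes in focus, I will use fixed rules on morphology images to mask neurites, somata, and everything cellular, confirming an NMDA response in each. Neurites need their own trace because somata can swamp the average. After removing background, I will compare (F − F₀)/F₀ at about one and five minutes, taking each mask's baseline as F₀.

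The deciding measurement is uptake, since the dendritic location is inferred and may not hold in our cultures. Cells will receive ⁴⁵Ca alongside the lead for ten minutes, followed by washing in ice-cold calcium-free buffer with 2 mM EGTA, lysis, and counting.

MK-801 can roughly halve resting uptake, so I will express block as 1 − (lead with inhibitor − inhibitor alone)/(lead − vehicle). Counts and fluorescence describe different quantities, and I will not turn them into shares for each source.

If MK-801 prevents evoked uptake, it earns a sequencing group, even though receptor activation could be indirect. If that uptake persists under store blockade, entry is probably independent of release, and the draft design would have left it running in every treated sample.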